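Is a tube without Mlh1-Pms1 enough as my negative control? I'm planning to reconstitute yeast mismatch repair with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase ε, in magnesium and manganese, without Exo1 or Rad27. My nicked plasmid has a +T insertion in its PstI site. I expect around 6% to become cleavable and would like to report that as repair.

No, you need a tube that omits only polymerase. PstI nicks the insertion-free strand of unrepaired +T sites, so a nearby nick on the opposite strand, probably made by Mlh1-Pms1, produces fragments that look like repair. Your proposed control disables the nicking machinery and could be blank even if much of your signal were unrepaired DNA.

Switch to a CC mispair if you can, since it is less susceptible. Digest the complete and no-polymerase reactions identically, show both raw percentages, and claim repair only if the complete reaction is clearly higher.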